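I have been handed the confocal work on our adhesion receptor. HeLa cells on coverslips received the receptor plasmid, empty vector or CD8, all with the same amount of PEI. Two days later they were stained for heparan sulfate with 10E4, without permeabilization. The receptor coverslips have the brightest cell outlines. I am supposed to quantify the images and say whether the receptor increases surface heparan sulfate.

Brighter than what, though? PEI drives heparan sulfate proteoglycans into cells, so both controls may be depleted. A receptor that slows this loss would look brighter even at matched doses.

I'll repeat all three plasmids with PEI and Lipofectamine, alongside untreated coverslips, checking for similar surface receptor expression. First, Lipofectamine with empty vector must match untreated cells. If the receptor exceeds its controls and untreated cells with both reagents, that supports a real increase. If it only brings PEI-treated cells back toward untreated brightness, I'll report probable protection from PEI.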